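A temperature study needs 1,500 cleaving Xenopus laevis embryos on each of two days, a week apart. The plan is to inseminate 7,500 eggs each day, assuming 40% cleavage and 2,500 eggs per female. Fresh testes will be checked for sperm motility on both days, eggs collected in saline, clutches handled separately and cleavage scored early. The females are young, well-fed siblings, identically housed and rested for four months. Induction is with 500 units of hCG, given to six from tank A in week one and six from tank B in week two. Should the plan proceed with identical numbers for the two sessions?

Six females at 2,500 eggs each should give 15,000 eggs, twice the number to be inseminated. At 40% cleavage, 7,500 eggs give 3,000 embryos, twice the number needed. Each session can therefore survive three females failing to lay and cleavage falling to 20%, although both together would use up the whole margin. Unequal numbers would be justified only if something made one session predictably worse.

The females come from different tanks, but they share parentage, age, feeding, housing and four months of rest, and they receive the same hormone dose. An unnoticed tank effect is possible, yet nothing suggests its direction or a size approaching these margins. No female is induced twice, so the second session does not depend on ovaries depleted a week earlier. Tank B's extra week of rest is trivial against four months. Individual females will vary in yield and egg quality, but using six spreads that risk, and separate handling stops a poor clutch from spoiling the good ones.

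Sperm would be an obvious source of decline if one pair of testes were stored between sessions. Here the testes are fresh and checked for motility on both days, which removes storage as a difference and catches a plainly poor male. Eggs lose fertilisability quickly in low-salt water, but saline collection protects them, and the usual draining and dilution at insemination apply equally in both weeks. Early cleavage scoring shows the actual yield while spare eggs may still be available. Tank and week do coincide, so a difference between sessions could not be assigned to either one. That does not affect the supply of embryos, and it would matter to the temperature comparison only if each temperature were confined to one day, which nothing here indicates.

Neither session has an identifiable disadvantage, and both have ample reserve for ordinary variation. The plan should proceed with identical numbers, using six females and 7,500 inseminated eggs on each day.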